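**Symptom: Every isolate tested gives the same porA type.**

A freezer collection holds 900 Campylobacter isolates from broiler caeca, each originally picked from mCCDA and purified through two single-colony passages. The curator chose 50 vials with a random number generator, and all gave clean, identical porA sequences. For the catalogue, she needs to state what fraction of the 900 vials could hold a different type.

**Diagnosis:** Matching isolates mislead when they are used to describe a gut or all the growth on a plate, because picking can pass over abundant types. Here the population in question is the collection itself. Every vial holds a purified isolate and had an equal chance of selection, so no picking step lies between that population and the sample. The ordinary confidence limit is appropriate.

**Action:**

1. Confirm from the records that the draw covered all 900 vial numbers and that no selected vial was replaced or omitted.
2. Check the PCR blanks and sample labels, as for any typing run.
3. Calculate the limit. If a fraction p of vials held other types, the chance of missing them in n independent draws would be (1 − p)^n. Setting that chance to 0.05 gives the one-sided 95% upper limit, p = 1 − 0.05^(1/n).
4. Substitute n = 50 to obtain 5.8%, or about 52 vials. Because vials were drawn without replacement, this is slightly conservative. A hypergeometric calculation would tighten it only a little.
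5. Decide whether that precision serves the catalogue. A larger random sample does help in this situation. For example, a planned sample of 100 vials, all matching, would give a limit of about 3%.
6. Write the entry: "All 50 randomly selected isolates shared one porA type. With 95% confidence, no more than about 6% of the 900 archived isolates have another type."

**Outcome:** Nothing needs repair, and sequencing caecal contents or plate sweeps would add nothing to this count of vials. Keep the entry worded in terms of archived isolates and porA types, since it does not estimate abundance in the birds and one porA type can include several strains.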